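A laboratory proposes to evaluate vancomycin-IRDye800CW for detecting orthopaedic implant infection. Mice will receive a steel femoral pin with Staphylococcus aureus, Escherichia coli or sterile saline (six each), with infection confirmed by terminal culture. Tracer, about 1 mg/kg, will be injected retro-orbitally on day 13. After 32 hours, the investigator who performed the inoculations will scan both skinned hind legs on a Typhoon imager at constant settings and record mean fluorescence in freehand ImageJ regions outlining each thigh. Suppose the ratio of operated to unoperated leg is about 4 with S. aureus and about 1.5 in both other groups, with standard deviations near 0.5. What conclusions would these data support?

Your freehand outlines deserve a look, since the person drawing them knows the groups and a tighter region around a bright spot raises its mean. However, turning 1.5 into 4 would require roughly a threefold area bias or more. That is implausible when outlining whole thighs, and a coded redraw would easily confirm it.

The dye and surgery could also contribute, because leaky, healing tissue retains conjugate without bacterial binding. The saline group shares the pin, wound and tracer, and puts that contribution at about 1.5. E. coli adds nothing detectable, arguing against infection alone as the cause, although it may inflame the leg less than S. aureus does.

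Vancomycin remains an antibiotic, but a single 1 mg/kg dose of conjugate is far below treatment levels and should not clear an established implant infection or invalidate your cultures.

With a gap of about five standard deviations, these data support the conclusion that the tracer distinguishes S. aureus implant infection from both sterile surgery and E. coli infection in this model, consistent with binding to Gram-positive cell walls. They also indicate that it would miss the E. coli infection. They do not establish specificity among Gram-positive species or detection through intact skin.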